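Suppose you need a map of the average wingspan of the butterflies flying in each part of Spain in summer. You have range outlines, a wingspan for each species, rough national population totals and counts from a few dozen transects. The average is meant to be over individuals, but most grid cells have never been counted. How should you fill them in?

**Likely trouble.** Dividing each population by its range area gives tempting weights, but they may bear little resemblance to local numbers. For midwinter birds, mainly North American, on 20 km grids, such maps typically explain under a tenth of the variation in counted trait averages. Treating all species alike explains about a third. Whether butterflies behave similarly is an open question, so let your transects decide.

**First attempt.** In each cell, add the wingspans of the species whose ranges overlap it and divide by the number of species. Build the weighted alternative as Σ(weight × wingspan)/Σ(weight).

**Check.** Keep the transects out of both maps. Calculate their mean wingspan per individual from unrounded, effort-corrected counts, adjusting for detection if possible and using the same species set throughout. Regress mapped on observed values. Read the slope as well as R², because a slope far below one means the map flattens real contrasts.

**Action.** Keep the simple average if it does at least as well on both. Try weights if they clearly win. If both maps fit poorly, walk more transects.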